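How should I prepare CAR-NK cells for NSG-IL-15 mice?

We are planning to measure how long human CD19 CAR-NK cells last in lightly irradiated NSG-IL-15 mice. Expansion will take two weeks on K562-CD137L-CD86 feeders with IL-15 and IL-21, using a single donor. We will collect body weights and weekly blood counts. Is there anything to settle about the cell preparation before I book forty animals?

Run a small pilot to decide whether the cells need a cytokine-free rest. In irradiated NOG-IL-15 mice, unmodified NK cells expanded your way cause weight loss 24–48 hours after transfer, drastic with some donors. Washing and resting them for the final 2–4 days prevents it without sacrificing persistence. Your cells are engineered and your host has much less IL-15, so neither schedule should go straight into forty animals.

Split one culture on day 11. Wash half and continue without cytokines, keeping the other half supplemented. Match the washes between halves, including at harvest, so that washing cannot explain a difference. On day 14, give identically irradiated mice rested cells, the same number of unrested cells, or vehicle. Weigh before injection and daily for at least three days, observing your approved humane endpoints, and count NK cells at about three weeks.

If all groups lose similar weight, revisit irradiation and handling. If no group loses weight, resting is optional for this donor. If only the unrested group loses weight and the rested cells persist, use rested cells for the main experiment.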